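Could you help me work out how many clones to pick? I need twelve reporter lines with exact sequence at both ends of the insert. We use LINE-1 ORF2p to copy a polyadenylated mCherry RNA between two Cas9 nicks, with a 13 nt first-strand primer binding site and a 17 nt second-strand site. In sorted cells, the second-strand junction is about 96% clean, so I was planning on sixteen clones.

Sequence the first-strand junction before picking. It may be only half clean, apparently because ORF2p favors the poly(A) tail and extends mismatched primers there. Those cells still turn red.

For each junction, divide indel-free reads by all quality-passing reads. Assuming one insertion per clone and independent errors, divide twelve by the product of those fractions. At half clean, that means about 25 clones, plus spares.

Alternatively, lengthen both sites to about 30 nt, which may give 80% clean first-strand reads at similar efficiency, whereas 50 nt can cost yield. The evidence is narrow, so remeasure both ends.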